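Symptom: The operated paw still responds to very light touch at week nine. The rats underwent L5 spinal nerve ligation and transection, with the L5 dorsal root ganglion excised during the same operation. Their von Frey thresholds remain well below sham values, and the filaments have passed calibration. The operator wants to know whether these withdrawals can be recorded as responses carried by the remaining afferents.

Likely cause: This is hypersensitivity to input from spared afferents. Attribution becomes doubtful when L5 is only tied and cut, because its surviving neurons can send axons past the ligature and back to the paw in three to four weeks. Here the ganglion was removed, leaving no L5 sensory cell bodies to support that growth.

Action: Continue testing a consistent site in L4 territory, compare with shams, and report the responses as carried by spared afferents. There is no need to cut the stump again or test L5 conduction.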